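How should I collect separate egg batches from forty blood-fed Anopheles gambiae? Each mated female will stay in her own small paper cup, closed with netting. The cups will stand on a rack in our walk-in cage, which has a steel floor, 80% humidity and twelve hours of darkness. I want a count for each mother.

Best answer: That room could cause trouble, since animals free to choose between a small laying site and a huge imitation may choose wrongly. Loose females often lay on reflective floors in the dark, probably confusing them with water, which is why a dish in such a cage is put near their shelter and dimly lit overnight.

But they have to be able to reach the metal, and yours are shut in paper cups. Use the ordinary method. Two to three days after the meal, cover the bottom of each cup with wet cotton wool and a disc of filter paper. Leave them overnight with no lamp, and count each disc in the morning.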